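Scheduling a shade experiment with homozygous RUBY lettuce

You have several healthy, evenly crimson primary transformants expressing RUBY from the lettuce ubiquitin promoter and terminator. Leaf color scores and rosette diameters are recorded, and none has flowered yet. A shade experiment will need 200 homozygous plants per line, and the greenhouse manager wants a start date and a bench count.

Most people would assume a thousand selfed seeds, take a quarter as homozygous, and book the benches. However, evenly crimson plants may yield just 0–50 selfed seeds, however healthy their leaves or yellow their pollen. The likely reason is male sterility. That leaves about a dozen homozygotes on an optimistic forecast, and possibly none.

1. Postpone the booking until you have counted filled seed.
2. Secure each line. Stagger wild-type sowings, dab their pollen on the transformants' stigmas from first bloom, and harvest the tagged heads after about two weeks. Expect tens of seeds, none homozygous.
3. Let the remaining heads self, and confirm candidate homozygotes by scoring their progeny. Homozygotes may prove unobtainable with this cassette.
4. Redesign around fewer, hemizygous plants, or remake the lines with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. This weaker cassette usually preserves seed set and is the better route to 200 homozygotes.

These yields rest on limited evidence, so let your own harvest set the schedule.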